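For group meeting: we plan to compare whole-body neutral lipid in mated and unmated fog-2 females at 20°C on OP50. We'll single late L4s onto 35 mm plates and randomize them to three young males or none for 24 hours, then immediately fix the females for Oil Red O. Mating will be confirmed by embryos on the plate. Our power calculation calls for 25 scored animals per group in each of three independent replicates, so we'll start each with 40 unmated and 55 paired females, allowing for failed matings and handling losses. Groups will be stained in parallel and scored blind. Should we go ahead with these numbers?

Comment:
We need 25 scored animals from each starting group, which means retaining about 63% of the unmated females and 45% of the paired ones. Mating failure is the obvious drain on the paired side. Three young males with one female on a small plate for a day should usually succeed, even allowing for her final moult. If only 70% mated and we then lost a quarter during staining, we would still have about 29.

The unmated side has its own possible loss, because females without sperm may wander off food and dry on the plate wall more readily than mated ones. That would worry us over several days. Here they begin as L4s and spend less than a day as adults on OP50. We could lose six of the 40 that way, then a quarter of the remainder in washes, and still just reach 25, so the allowance looks adequate.

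We should also ask whether selecting on embryos distorts the comparison. Since fog-2 females make no sperm of their own, embryos are sound evidence of mating, and their shells distinguish them from unfertilized oocytes. Excluding failures could slightly favour faster-developing females in the paired group, but staging at late L4 and a high mating rate should keep that small. Any progeny will be far too young to confuse with their mothers or exhaust the lawn.

Then there is what the stain will include. Unmated females will hold stacked, yolk-rich oocytes, while mated females will carry embryos, export lipid by laying, and have been exposed to males. Those differences would complicate a claim about intestinal stores or a specific seminal signal. Our question is whole-body neutral lipid after mating, so they belong to the effect we intend to measure.

We should go ahead with 40 unmated and 55 paired females in each of the three replicates. We can be fairly sure of reaching our target, and the design needs no additions.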